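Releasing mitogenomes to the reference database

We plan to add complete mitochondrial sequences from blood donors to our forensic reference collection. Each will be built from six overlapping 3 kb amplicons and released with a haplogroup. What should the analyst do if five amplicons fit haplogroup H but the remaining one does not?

1. Find a second lineage that explains the stray variants, and map extra and missing variants to amplicons. This shows whether the conflict follows amplicon boundaries.
2. Compare raw reads in the odd amplicon's overlaps. Neighbors that disagree at lineage markers point to different templates.
3. Re-amplify and sequence that entire amplicon from stock DNA, overlaps included, beside a blank. It is usually the faulty one, and replacing it then removes the conflict.
4. Also retest from stock a segment carrying H markers in the other five. Never skip this step. The odd amplicon can be the only one from the donor, even in a nearly perfect assembly, and overlaps may hold no markers to reveal that.
5. Do not release the genome just because the odd variants recur. That result says nothing about whose DNA supplied the remaining amplicons.
6. If the new reads contradict the majority, resequence the whole genome and assign the haplogroup afresh, because all five amplicons may change.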